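How much does it prove when a tagged molecule passes inspection? One adenosine receptor, given a large tag on the end inside the cell, still binds inhibitors perfectly well. Yet it becomes much less sensitive to activators, probably because the tag crowds out a relay protein. An attachment can spare the property you check while changing the interaction you depend on.

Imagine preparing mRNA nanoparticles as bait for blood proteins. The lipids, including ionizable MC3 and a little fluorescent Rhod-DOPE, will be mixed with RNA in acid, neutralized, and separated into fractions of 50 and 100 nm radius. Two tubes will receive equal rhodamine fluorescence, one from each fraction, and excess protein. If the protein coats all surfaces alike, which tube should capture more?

Predicting a tie assumes that the dyed lipid, our counterpart of the tagged receptor, keeps a phospholipid's usual place in the shell. If it acquires new partners inside, equal fluorescence means equal volume, and the large particles offer half the surface. They would look like inferior bait.

Expect them to capture about half as much. Premixed Rhod-DOPE measures volume in these particles, so the tubes hold nearly equal RNA. Unlike the receptor's tag, it probably acts through charge, being negative enough to accompany RNA into the core with positively charged MC3. To match surfaces, label the PEG-lipid coating, check against scattering that particle brightness grows as radius squared, and equalize that signal.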